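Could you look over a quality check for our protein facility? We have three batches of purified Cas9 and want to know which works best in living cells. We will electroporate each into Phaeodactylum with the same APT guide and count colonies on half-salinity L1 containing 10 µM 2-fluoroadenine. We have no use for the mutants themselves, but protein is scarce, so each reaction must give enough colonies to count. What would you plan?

Supplement that agar with 5 µg/ml adenine for all three batches. With the drug alone, you would miss a substantial share of recoverable knockouts, making your counts smaller and noisier. Although adenine hurts wild-type cells and APT mutants lack its salvage enzyme, it helps fresh knockouts form colonies without spoiling selection. Keep recovery times identical, confirm that guide-free plates remain blank, and rank batches by colonies × fraction verified as edited ÷ cells plated. The gain is not well quantified, so first split one reaction between supplemented and unsupplemented plates.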